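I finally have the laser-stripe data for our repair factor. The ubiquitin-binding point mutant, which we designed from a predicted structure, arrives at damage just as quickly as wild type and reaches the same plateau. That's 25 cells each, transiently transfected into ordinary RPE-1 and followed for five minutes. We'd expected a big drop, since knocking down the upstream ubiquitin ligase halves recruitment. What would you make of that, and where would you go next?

My best bet is that endogenous protein is masking the defect. Ordinary RPE-1 cells still have the wild-type factor, which could carry your mutant to the stripe if it oligomerizes or shares a complex. Overexpression can also saturate ubiquitin-dependent sites, so that you mostly measure the route that survives ligase knockdown.

Alternatively, the mutant may still bind ubiquitin, since the interface is only predicted and one substitution often isn't enough. Or the ligase may recruit your factor indirectly, through another ubiquitin reader. Five minutes could also miss a retention defect, particularly if the knockdown result came from a later time point.

First, replot your existing data against pre-damage nuclear intensity and compare the dimmest cells. Then deplete the endogenous protein with a 3' UTR siRNA for 48 to 72 hours, or use a knockout, and add back each construct near endogenous levels, ideally from an inducible lentivirus. Test both with and without ligase knockdown, following 20 to 25 cells per condition for 30 to 60 minutes on three separate days. Use the lowest laser dose that gives clear recruitment, since heavy damage can hide pathway dependence.

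In parallel, compare the purified domains in a pulldown with the relevant ubiquitin chains or modified substrate. This is the most direct check of the design. If the mutant still binds, combine two or three interface substitutions or delete the domain.

If a defect appears only after depletion, you had masking. If the mutant has lost binding but still recruits normally and still depends on the ligase, look for a bridging partner. Before calling the domain dispensable, test foci resolution and survival after damage, because ubiquitin binding may matter after the protein arrives.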